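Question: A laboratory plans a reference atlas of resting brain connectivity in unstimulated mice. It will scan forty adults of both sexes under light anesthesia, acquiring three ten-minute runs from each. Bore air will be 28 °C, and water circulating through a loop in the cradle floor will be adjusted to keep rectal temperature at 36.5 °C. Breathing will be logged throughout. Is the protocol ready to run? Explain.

Model answer: The protocol regulates the core of a body but leaves the temperature at the heat inlet free to vary. At steady state, the inlet exceeds the core by roughly the net heat loss divided by the product of contact area and conductance per unit area. Cool surroundings and a small inlet therefore make a large excess.

Here the inlet is the skin resting on the loop. Since heat nociceptors begin to fire at around 40–42 °C, an atlas labeled as unstimulated could describe mice under continuous noxious heat. The effect on connectivity is unknown, but it would be shared across animals and wouldn't average away.

The protocol is not ready, because on a conventional cradle in such air a normal rectal reading can accompany 44–47 °C ventrally and about 35 °C dorsally. The laboratory should calibrate fiber-optic probes in the magnet and record the interface over the loop, at mid-trunk and at the front, reporting each separately. If any site exceeds about 39 °C, it should warm an enclosure to about 36 °C, lower the water temperature, and confirm that belly, back and rectum lie within 0.5 °C of target.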